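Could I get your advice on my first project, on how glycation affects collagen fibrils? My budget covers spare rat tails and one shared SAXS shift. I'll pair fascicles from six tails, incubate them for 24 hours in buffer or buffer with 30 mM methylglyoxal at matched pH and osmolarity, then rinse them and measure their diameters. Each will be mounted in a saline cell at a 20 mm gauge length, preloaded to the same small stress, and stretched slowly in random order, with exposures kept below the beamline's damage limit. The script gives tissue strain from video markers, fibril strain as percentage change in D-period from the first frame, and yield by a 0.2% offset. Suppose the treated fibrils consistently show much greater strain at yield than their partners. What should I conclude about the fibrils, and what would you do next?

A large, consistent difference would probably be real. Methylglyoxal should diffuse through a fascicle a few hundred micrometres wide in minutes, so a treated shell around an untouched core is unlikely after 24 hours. How far would the reference have to move to produce the result by itself? The starting period is subtracted in the numerator, so beginning just 1 nm shorter in 67 adds about 1.5 percentage points of strain at the same final period. That is large beside a yield strain of a few percent. Whether glycation moves it so far is something only measurement could teach. In tendon treated this strongly, the period tends to shrink by nearly 2 nm, enough to explain much or all of an apparent gain in extensibility.

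Your result would therefore not yet show that treated fibrils reach a longer period. I would first compare the raw starting periods within each pair, then the absolute periods at yield, using the frames you already have. Expressing extension in nanometres would not help, because it retains the same offset. Report how much of the extra extension comes from a shorter start and how much from a longer finish, with uncertainty across the six tails and percentage strain alongside.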